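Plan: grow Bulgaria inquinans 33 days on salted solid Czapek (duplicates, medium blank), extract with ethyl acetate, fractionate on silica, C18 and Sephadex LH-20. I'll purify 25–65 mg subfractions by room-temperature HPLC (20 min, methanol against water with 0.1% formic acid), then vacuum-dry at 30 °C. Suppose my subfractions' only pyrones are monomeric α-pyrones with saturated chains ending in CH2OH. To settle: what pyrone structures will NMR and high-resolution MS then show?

The chains end in primary alcohols and the eluent is acidic, so I should consider whether two molecules could lose water and form an ether-linked dimer that I would mistake for a metabolite.

That would require one alcohol to displace water from another, protonated one. For saturated primary alcohols this normally takes strong acid and temperatures well above 100 °C. There is no allylic or benzylic stabilisation at the end of these chains to offer an easier route. My eluent has only about 0.03 M formic acid, at roughly pH 3, and contact lasts 20 minutes at room temperature. Water and methanol vastly outnumber the pyrone molecules, even with 25–65 mg loaded. Drying concentrates the sample, but it also removes the volatile acid, and 30 °C is far too mild. Dimer formation will be negligible, and the procedure can stay as it is.

NMR should show one α-pyrone ring per molecule, with its carbonyl at roughly 162–167 ppm and ring signals depending on substitution. The saturated chain will give aliphatic signals, mostly around 1.2–2.7 ppm. Its terminal CH2OH should appear near 3.5–3.7 ppm, as a triplet if next to CH2, with a carbon signal near 60–63 ppm. An ether would move that carbon to about 70 ppm.

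High-resolution MS should give [M+H]⁺ and/or [M+Na]⁺ for each monomer formula, possibly with a water-loss fragment. Any [2M+H]⁺ or [2M+Na]⁺ peaks will be ordinary electrospray clusters, 18.011 Da heavier than the corresponding ions of an ether dimer.

The structures will be the same monomeric α-pyrones that were in the subfractions, with their saturated chains and free terminal CH2OH groups intact.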